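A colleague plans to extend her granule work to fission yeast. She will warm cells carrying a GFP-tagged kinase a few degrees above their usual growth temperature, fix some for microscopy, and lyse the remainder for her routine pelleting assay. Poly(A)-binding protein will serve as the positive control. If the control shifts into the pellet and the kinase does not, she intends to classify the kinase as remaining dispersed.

A protein can show foci in fixed cells without becoming enriched in an unfixed pellet, even when the granule marker is enriched. This is established for Tpk3-GFP in budding yeast at 37°C, where crosslinking reveals enrichment. Whether her fission yeast kinase behaves similarly is unknown, but her control cannot justify the proposed classification.

She should divide both warmed and unwarmed cultures into native and crosslinked halves. The budding yeast recipe is a starting point: add formaldehyde to 1% after stress, hold for 1 hour in ice water, and quench with 0.1 M glycine. After washing and lysis, she should spin at 2,000 × g and then 10,000 × g, each for 10 minutes at 4°C. She should compare pellet-to-supernatant ratios and check that pyruvate kinase stays soluble.

If warming gives native enrichment, her routine can stay. Otherwise she should report both preparations. Because fixation might itself produce clusters, she should image both cultures live at their treatment temperatures, then fix and reimage identically. I would approve a recruitment claim only with stress-induced live foci.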